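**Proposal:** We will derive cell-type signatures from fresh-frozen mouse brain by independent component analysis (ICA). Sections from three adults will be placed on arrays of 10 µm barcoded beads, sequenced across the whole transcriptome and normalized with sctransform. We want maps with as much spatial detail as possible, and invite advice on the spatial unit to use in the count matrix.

**Review:** Units this small raise the question of whether each contains enough information for related variables to move together. A shortage probably explains why imaging panels of a few hundred genes, binned at cell size, can give components that represent single genes. With those panels, one counts contributors per component and widens the bins, typically to about 40 µm.

These beads, though, sample the entire transcriptome, so a signature can draw on far more genes, and ICA works on such data at 10 µm. Pooling neighbours would give away the detail that the authors want. I recommend the ordinary course of treating each bead as one observation, normalizing as proposed, and annotating the components from their genes and spatial maps.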